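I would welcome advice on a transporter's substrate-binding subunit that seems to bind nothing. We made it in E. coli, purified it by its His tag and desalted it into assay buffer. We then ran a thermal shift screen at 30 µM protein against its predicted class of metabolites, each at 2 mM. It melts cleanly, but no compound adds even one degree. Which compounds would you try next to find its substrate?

Binding proteins purified this way can still hold a host metabolite, and can give no shift with their real ligand even at millimolar concentration. After thorough dialysis, the same compound may add roughly 10 °C. Theory says excess ligand should stabilise occupied protein too, but it is an unsafe guide here. I would therefore retry your present compounds first.

1. Dialyse through about four buffer changes with vigorous stirring. One exchange can fail because released ligand rebinds before escaping.
2. Rerun the identical panel beside untreated protein. The evidence for carryover is limited and indirect, and this shows whether stripping matters for yours.
3. If it stays flat, unfold in 6 M guanidine hydrochloride, refold through two dialyses and filter. Check for a cooperative melt and screen again.
4. Confirm shifts of about 2 °C or more by titration calorimetry, including related compounds. If the stoichiometry is well below one, strip further and see whether it rises.

Turn to other classes only if the stripped protein still gives nothing.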